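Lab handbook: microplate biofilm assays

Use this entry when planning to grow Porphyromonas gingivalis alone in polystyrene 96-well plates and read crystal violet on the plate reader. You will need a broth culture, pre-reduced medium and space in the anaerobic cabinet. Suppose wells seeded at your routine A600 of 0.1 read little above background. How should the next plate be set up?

1. Hold off adding cells. Heavier seeding can reduce or prevent biofilm when ATCC 33277 grows alone on Thermanox coverslips, where an A600 of 0.01 stains clearly after three days.
2. Seed replicate wells at final densities of 0.01 and 0.1 from one culture, because the effect isn't established for microplates.
3. Feed, rinse and stain both sets identically, so that only density differs. Read at your normal endpoint, subtracting medium-only wells to remove background.
4. If 0.1 gives clearly less stain, the effect applies to your plates, so try 0.01 as your first correction.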